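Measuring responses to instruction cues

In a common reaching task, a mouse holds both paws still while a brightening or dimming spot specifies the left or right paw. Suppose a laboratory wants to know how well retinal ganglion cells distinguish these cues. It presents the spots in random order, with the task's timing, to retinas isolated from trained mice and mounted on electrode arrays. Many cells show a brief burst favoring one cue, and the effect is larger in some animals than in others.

Compare each cell's responses to the two spots directly, using the same time window for both. Choose that window before examining cue preferences. Subtract the pre-cue firing rate on every presentation, average within each cue, and take the difference between the averages. Test this difference against shuffled cue labels, correcting for the number of cells. Summarize by mouse, because cells from one retina are not independent biological replicates.

A similar burst in the cortex of a behaving mouse would need more care. An animal can satisfy a stillness criterion while making tiny movements that depend on the instruction, and the associated commands or feedback can resemble a cue response. In that setting, one tries to predict the instruction from each animal's residual motion and looks for the burst where prediction fails.

An isolated retina has no connection to paws or motor circuits, so no motion analysis is needed. Interpret its burst as a visual response. Differences among preparations call for the usual checks of tissue health, spot placement and the cell types sampled.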